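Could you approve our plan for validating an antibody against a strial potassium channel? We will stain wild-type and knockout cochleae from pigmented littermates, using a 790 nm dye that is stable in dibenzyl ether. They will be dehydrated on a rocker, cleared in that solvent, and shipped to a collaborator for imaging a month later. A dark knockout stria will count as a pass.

Fading would be most people's concern, but your dye tolerates the solvent.

What concerns me is that the test needs stored tissue to be dark whenever the target is absent. Anything else contributing at that wavelength will impersonate the target. Bacterial spores nearly devoid of dipicolinic acid, for instance, can appear to have plenty because other material absorbs the same ultraviolet light.

Your knockout is in that position. Its stria will very likely glow by the time it is imaged, and you could discard a perfectly specific antibody.

Cochleae left in dibenzyl ether beyond one to two weeks develop strial fluorescence at 647 nm and, almost always, at 790 nm. The cause is unknown, and it can be brighter than genuine label. Arrange to begin dehydration about three days before the session, and image within a week of clearing. If shipping prevents that, clear in ethyl cinnamate, first checking that wild-type staining is visible despite the extra pigment. Also replace the rocker with occasional inversion, since rocking can tear the organ of Corti.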